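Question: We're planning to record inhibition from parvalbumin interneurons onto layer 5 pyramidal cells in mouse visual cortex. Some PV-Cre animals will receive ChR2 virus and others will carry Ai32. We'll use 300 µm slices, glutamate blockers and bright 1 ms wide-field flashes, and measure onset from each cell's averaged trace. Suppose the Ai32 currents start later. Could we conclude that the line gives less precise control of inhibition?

Best answer: You would be inferring repeatability from an average. A process can run behind schedule by the same amount every time and be as precise as a faster one. An average onset cannot distinguish that from a process that wanders.

In your case, the extra time could be spent bringing interneurons to threshold, if Ai32 gives them less opsin. That might happen almost identically on each flash, so you would risk abandoning a perfectly usable line.

At the connection from dopamine axons to striatal projection neurons, reporter expression can delay currents without detectably increasing jitter under strong, brief, wide-field light. Lower expression is the presumed reason. The evidence covers only that pathway, so for your interneurons a later but equally steady response is a suspicion to test.

Give both groups identical light, starting around 5 mW/mm², and save every sweep. Measure flash-to-onset time in each, and calculate the mean and standard deviation per cell. Compare these separately, with confidence intervals. A simple delay should appear as shifted means with low, overlapping standard deviations. If Ai32 cells show more scatter or failures, repeat at several powers, since marginal stimulation should improve with more light. Call the line less precise only if the single-sweep jitter is itself higher.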